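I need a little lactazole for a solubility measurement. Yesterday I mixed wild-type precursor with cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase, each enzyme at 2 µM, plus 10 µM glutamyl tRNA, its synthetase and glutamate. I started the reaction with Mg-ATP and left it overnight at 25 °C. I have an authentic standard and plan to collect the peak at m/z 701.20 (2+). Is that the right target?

The usual approach is to target the native mass, which can mislead when enzymes are added in stages. After azole formation, finishing dehydration before adding the synthase gives mainly a product 18 Da light, while adding those two enzymes together gives one 18 Da heavy.

Your tube contained every enzyme from the beginning, so neither case applies. Go ahead with 701.20. Match retention time and fragmentation to your standard, glance at the traces 9.005 m/z on either side, which should be very small, and collect the native peak.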